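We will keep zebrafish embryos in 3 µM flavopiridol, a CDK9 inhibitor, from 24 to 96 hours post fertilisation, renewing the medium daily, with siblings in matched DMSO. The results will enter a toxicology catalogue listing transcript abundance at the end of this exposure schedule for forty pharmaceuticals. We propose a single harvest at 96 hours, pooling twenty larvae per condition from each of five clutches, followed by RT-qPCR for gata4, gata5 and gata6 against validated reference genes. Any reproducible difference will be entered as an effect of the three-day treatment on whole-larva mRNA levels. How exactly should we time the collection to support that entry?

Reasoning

Flavopiridol inhibits transcriptional elongation and may slow development, so treated larvae at 96 hours could be developmentally younger than their siblings. They could also have proportionally less heart, liver or gut, where these gata genes are expressed. That would complicate a claim of direct gene regulation. The proposed entry, however, concerns whole-larva abundance after a fixed exposure, and delay or altered tissue composition caused by the drug is part of that effect. Stage-matched controls would answer a different question.

A single harvest could also miss an early fall in transcripts followed by recovery. This does not undermine a catalogue that records only the endpoint, so a time course is unnecessary. Broad transcriptional inhibition could shift the reference genes, but these are stated to be validated, which is taken to include this treatment. Matched DMSO and sibling controls account for solvent and parentage, and five clutches provide biological replication.

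What remains is handling at collection. Harvesting one condition hours after the other would introduce differences in age and time of day. A long wait in drug-free medium could let transcription resume, since the inhibition is reversible. Ordinary prompt, paired collection makes both risks small.

The single harvest at 96 hours is very likely adequate and should go ahead as planned. Time each clutch from its own fertilisation, start exposure at 24 hours, and renew both conditions at 48 and 72 hours. At 96 hours, collect each clutch's treated and control pools within minutes of each other, taking them straight from their exposure medium through rapid euthanasia into lysis reagent or liquid nitrogen. A reproducible difference will support the entry as worded.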